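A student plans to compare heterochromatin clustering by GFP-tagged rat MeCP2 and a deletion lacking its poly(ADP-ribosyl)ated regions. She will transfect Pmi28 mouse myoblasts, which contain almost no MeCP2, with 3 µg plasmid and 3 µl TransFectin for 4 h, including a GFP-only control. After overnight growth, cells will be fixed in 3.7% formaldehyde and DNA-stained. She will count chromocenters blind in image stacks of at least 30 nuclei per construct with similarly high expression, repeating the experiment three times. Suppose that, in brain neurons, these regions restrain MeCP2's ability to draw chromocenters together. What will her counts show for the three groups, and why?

The first thing I'd weigh is dose, since plasmid expression could drive clustering at levels neurons never reach. Neurons are unusually rich in MeCP2, though, with roughly ten to twenty million molecules per nucleus against about thirty million nucleosomes. Strong transient expression gives, very roughly, millions to tens of millions. She would need a large excess over neuronal levels to make the comparison misleading, and she is more likely to be in the same range. Matching expression also prevents dose from explaining a difference between constructs.

The other concern is whether the assay runs out of time or range. MeCP2 exchanges on chromatin within seconds to minutes, while chromocenters merge over hours, so overnight expression should allow measurable but incomplete fusion. Starting from roughly twenty to thirty chromocenters, full-length protein would have to drive counts down to a handful to conceal stronger activity. A moderate fall is much more likely. Myoblasts also have PARP1 and NAD, so the modification-dependent restraint can reasonably operate there.

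I'd expect the most chromocenters with GFP alone, fewer and larger ones with full-length MeCP2, and the fewest with the deletion. MeCP2 binds methylated pericentric DNA and draws it together, and removing the restraining regions should strengthen that activity while leaving the methyl-binding domain to do its job. The gap between the MeCP2 constructs will probably be modest. That ordering would support an inhibitory role for these regions, although a deletion alone cannot separate loss of poly(ADP-ribose) from loss of the sequence itself.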